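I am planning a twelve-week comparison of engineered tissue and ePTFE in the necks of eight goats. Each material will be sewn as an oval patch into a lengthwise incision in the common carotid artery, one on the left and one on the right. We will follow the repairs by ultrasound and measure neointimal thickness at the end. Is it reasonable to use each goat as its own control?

Yes, it is. Assign the sides at random, keep your usual scans, and compare thickness with a paired analysis.

I would advise one side only if you were shunting the carotids into the jugulars. Both veins can then become stenosed within weeks, whichever material is used, and the resulting brain edema can be fatal. Results on that vary from group to group, so test it with outflow imaging should you adopt that model. Your patches involve only the arterial wall and leave both jugulars intact, so there is no need to redesign.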